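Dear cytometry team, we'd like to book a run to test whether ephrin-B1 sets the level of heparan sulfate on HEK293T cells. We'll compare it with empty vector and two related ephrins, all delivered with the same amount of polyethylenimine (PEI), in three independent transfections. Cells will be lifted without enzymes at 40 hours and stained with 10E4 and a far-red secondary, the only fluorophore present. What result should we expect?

Thanks for the details. Spillover is what users usually ask about with transfected cells, but a single fluorophore leaves nothing to compensate.

We notice, though, that all your tubes share a manipulation that affects the antigen, and none shows the antigen without it. A shared manipulation drops out of a comparison only when its effect is independent of the thing tested. If one sample is shielded from it, that sample stands out reproducibly, however many controls you add.

In your case, PEI drives heparan sulfate proteoglycans into the cell. Expect ephrin-B1 to stain above vector, and quite possibly above both relatives, probably because it preserves heparan sulfate that the others lose. It would look like specific control of resting levels, yet the advantage may vanish with another reagent. The evidence here is thin and largely qualitative, so we can't offer a fold change.

Since matched PEI can't exclude this, please bring a second set transfected with Lipofectamine, plus untreated cells harvested at the same time. Set aside aliquots to check surface ephrin-B1 with a probe that doesn't bind heparan sulfate. We'll first compare each vector sample with untreated cells, as the lipid is useful only if it leaves staining unchanged. For each reagent we'll then calculate R, the ratio of ephrin-B1 to vector, from background-subtracted medians, and give you log(R with PEI) − log(R with lipid) with a confidence interval. A rise above untreated cells with both reagents would support higher resting levels. The likelier outcome, a return toward untreated levels with PEI only, should be written up as PEI-dependent.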